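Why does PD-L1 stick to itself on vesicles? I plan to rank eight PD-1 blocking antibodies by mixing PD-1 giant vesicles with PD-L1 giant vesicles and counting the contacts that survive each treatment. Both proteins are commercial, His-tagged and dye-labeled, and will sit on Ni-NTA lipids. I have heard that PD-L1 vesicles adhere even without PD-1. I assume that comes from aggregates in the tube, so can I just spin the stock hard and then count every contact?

PD-L1 does make these vesicles adhere, and it accumulates where they touch. PD-1 alone shows no clear self-binding. The reason for PD-L1's behavior is unsettled. Crowding and alignment on a membrane may let weak interactions act together, although bridging by aggregated or partly unfolded protein is also plausible. You therefore can't rely on a spin to cure it.

If you count everything, contacts between two PD-L1 vesicles will make even a perfect PD-1 blocker look incomplete.

First image PD-L1 vesicles alone at your assay loading, with a lipid dye. Include CD58 alone as a negative control and CD2 vesicles mixed with CD58 vesicles as a positive one. Divide each contact's intensity by the sum of the two free-membrane intensities, so that plain overlap gives 1. A value above both CD58 and the lipid dye means self-binding.

Then give the PD-1 and PD-L1 vesicles different colors and count only mixed pairs. Set the baseline with separately marked vesicles lacking PD-1. If untreated mixed pairs are clearly more enriched than that baseline, keep the batch and rank the antibodies by the loss of mixed contacts.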